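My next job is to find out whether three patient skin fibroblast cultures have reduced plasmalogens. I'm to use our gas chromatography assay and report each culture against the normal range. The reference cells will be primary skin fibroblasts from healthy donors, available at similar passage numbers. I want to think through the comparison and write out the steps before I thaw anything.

The answer depends on the reference having normal plasmalogens, since a deficient reference would make deficient patients look healthy.

That would worry me with IHH or HepG2 cells. IHH can lack the import receptor PEX7 and be short of plasmalogens despite punctate catalase and normal β-oxidation, though that knowledge stops at one IHH-A5 stock. HepG2 can have hardly any plasmalogens even though it imports thiolase. I'd have to measure either against control fibroblasts before trusting it.

My reference cells already are control fibroblasts, and they match the patients' cell type. The ordinary procedure is the right one.

1. I'll grow patient and donor cells in the same medium and serum lot, because the lipid supply can affect membrane composition.
2. I'll harvest replicate flasks at similar confluence and wash the cells well, so that serum lipids don't carry over.
3. I'll process all the pellets together with a reagent blank. Acidic methanolysis converts the plasmalogens' vinyl ether chains to dimethyl acetals and the ester-linked fatty acids to methyl esters.
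4. I'll mix patient and donor samples through the run order, so that instrument drift can't pass for a difference between them.
5. I'll divide the C16:0 dimethyl acetal signal by the C16:0 methyl ester signal, and do the same for C18:0. These ratios allow for differences in pellet size.
6. I'll confirm that the donors fall within our established range, then compare each patient with that range and repeat any low or borderline result from a fresh flask.

A reproducibly low ratio will mean reduced plasmalogens in that culture, and finding the cause would be a separate job. Nothing here calls for another reference line or for import staining to qualify this one. I'll thaw the cells and run the assay as planned.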